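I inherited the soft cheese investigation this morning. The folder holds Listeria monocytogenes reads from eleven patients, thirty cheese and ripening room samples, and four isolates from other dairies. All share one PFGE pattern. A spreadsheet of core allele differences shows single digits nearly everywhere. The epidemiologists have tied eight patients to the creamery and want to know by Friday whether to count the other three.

I am tempted to say yes from the spreadsheet, but what would an unrelated case look like? If this lineage reached other dairies, it could look just as close, perhaps closer than two creamery isolates are to each other. Neither a seven-allele rule nor UPGMA would reliably reject it. I need to see ancestry.

I will generate summary calls, combining assembly-based and assembly-free results, and skip missing loci pair by pair. I still need an outgroup, so I will find the same sequence type with another pattern. Then I can root a neighbor-joining tree, which lets a fast-changing member sit on a long branch within its own group.

My three patients count provisionally if they nest in the clade of creamery isolates and linked cases. The other dairies, if truly unconnected, should land outside. That check matters because support for this approach is slim. Before Friday I will also run whole-genome MLST, however tidy the tree looks, and compare both results with the food histories.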